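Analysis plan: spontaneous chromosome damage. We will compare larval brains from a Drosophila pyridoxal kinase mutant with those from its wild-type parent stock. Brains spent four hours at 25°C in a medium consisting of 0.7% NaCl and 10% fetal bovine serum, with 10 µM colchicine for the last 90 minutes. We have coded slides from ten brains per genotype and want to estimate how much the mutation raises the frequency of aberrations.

We will score the existing slides as usual. Unequal arrest becomes a concern when these mutants are incubated with 1% glucose, because roughly two in five dividing cells then keep their spindles despite colchicine. Including 1.7 mM tyrosine partly corrects that. Our medium had no added sugar, so both genotypes should lose their spindles normally and tyrosine is unnecessary. We will aim for 800 metaphases per genotype, calculate 100 × aberrations / metaphases for each brain, and compare the genotypes with brains as the replicates.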